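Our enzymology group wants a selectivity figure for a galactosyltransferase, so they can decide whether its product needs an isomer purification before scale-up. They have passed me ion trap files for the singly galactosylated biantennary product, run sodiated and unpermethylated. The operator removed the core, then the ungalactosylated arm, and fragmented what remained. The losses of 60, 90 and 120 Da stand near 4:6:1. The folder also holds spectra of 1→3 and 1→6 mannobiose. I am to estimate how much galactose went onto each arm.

Before calculating anything, I need a reference that matches this ion's history. Unbranched 1→6 gives about 5:3.5:1, as does a 6-arm ion whose core came off last. Here the arm came off last, and cleaving a 3-arm from the branch changes pure 1→6 to about 4 : 6±1 : 1±0.5. Fitting the two disaccharide spectra would credit roughly 30% of the signal to a 3-arm product that need not exist, and we might purify for nothing.

These data fit galactose on the 6-arm. For 1→3, I would need a 90 Da loss at least five times each of the others.

I will request a run from the intact glycan with the core removed last. A shift to 5 : 3.5±1 : 1±0.5 would support my reading, whereas a 90 Da loss above that range but below fivefold dominance would suggest both products. The reference values have had little testing, so a known isomer should go through both routes too.

If the shift appears, I will report "predominantly 6-arm" without a percentage. A strict purity specification would need chromatography, since these tolerances can hide a minor isomer.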